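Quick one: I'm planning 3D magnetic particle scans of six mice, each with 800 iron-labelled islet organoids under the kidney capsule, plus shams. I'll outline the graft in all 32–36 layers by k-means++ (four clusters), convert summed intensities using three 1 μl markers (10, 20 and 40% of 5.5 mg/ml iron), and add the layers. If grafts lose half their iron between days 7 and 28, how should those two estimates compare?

Let's write each estimate as true iron times a recovery factor, and ask whether that factor changes between days.

We might worry that clustering draws the wrong boundary. K-means suits bright, compact objects on a quiet background, and an iron-labelled graft in tissue with no native signal fits that well. If every intensity halves, the cluster centres halve and the boundaries stay put, so any clipped fraction cancels. The weak spot is empty layers, where the algorithm still makes four clusters. Background worth a tenth of the day 7 signal would move our ratio only to 0.55, and it would take half that signal to reach 0.67. That is unlikely for a clearly visible graft, and the shams will show us the size of this floor.

Our calibration also assumes that graft particles respond like the free suspension in the markers, which hold 0.55, 1.1 and 2.2 μg of iron. Particles packed in lysosomes often give less signal, so absolute amounts may read low. However, that packing should be largely complete by day 7, so the bias should mostly cancel. Later degradation could lower the ratio somewhat, because iron transferred to ferritin stays in the tissue but becomes practically invisible.

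We should therefore expect the day 28 estimate to be about half the day 7 estimate, with the ratio more trustworthy than either absolute value. We should keep the scan settings and cluster selection rule fixed, and read the result as particle iron remaining, which need not track surviving cells.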